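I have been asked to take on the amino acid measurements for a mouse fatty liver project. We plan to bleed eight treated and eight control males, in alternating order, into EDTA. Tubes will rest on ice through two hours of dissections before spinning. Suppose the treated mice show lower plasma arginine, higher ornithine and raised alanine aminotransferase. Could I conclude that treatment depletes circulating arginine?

What bothers me is that I would measure a precursor and its product after leaving them in an active mixture. Any continuing reaction gets added to whatever happened in the animal. Drug metabolism has a similar trap: a fragile metabolite goes missing during long plasma preparation, probably becoming another expected one, and the profile still looks plausible.

Here the likely agent is arginase, which makes ornithine from arginine. Alternating the mice balances the delay, but liver injury raises plasma arginase, so treated samples might convert faster. I could report depletion that happened mostly in my ice bucket. The proposed result would not settle the question.

Two hours on ice can take mouse plasma arginine below 20 µM and ornithine above 150 µM, even with a clean draw. The evidence is preliminary, and samples are affected unevenly, so I cannot apply a correction factor. I will ask a second person to spin each tube immediately while I dissect. We will quick-freeze the plasma, record the time from draw to freezing, store it at −80°C and request prompt deproteinization on thawing.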